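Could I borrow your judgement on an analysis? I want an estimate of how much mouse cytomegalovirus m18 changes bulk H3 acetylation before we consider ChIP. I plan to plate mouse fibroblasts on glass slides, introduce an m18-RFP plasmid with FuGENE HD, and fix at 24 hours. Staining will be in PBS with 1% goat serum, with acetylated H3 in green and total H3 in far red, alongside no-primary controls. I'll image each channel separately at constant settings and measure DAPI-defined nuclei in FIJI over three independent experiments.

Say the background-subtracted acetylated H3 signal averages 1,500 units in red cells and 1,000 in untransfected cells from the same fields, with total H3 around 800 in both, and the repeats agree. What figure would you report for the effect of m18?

The acetylated-to-total H3 ratio is 1,500/800, or about 1.88, in red cells and 1,000/800, or 1.25, in their neighbours. Equal total H3 argues against differences in chromatin content or antibody access, so any artefact must add about 500 units specifically to the green channel.

The tag is one possible source, since some red proteins have a weak green-emitting form. With separate excitation and suitable filters, leakage should be roughly a few percent of a good histone stain, or tens of units rather than 500. Red cells on the no-primary slides measure this directly, and a contribution large enough to matter would be obvious.

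Transfection itself could also alter acetylation. However, all cells in a field meet the same reagent and medium, leaving plasmid load and protein expression as the main differences. A nucleus holds roughly 60 million H3 molecules, whereas even a thousand fully chromatinised nuclear plasmids would carry only about 100,000. Stress would therefore have to raise acetylation across the host chromatin by half, which is unlikely with a mild reagent and RFP. An RFP-only transfection would confirm this, but there is little reason to expect it to change the figure.

Timing is also unlikely to hide much of the effect. Many histone acetyl groups turn over in minutes to a few hours, while most red cells will have expressed m18 for roughly half a day or more, long enough for a shift to develop.

The figure to report is about 1.5-fold, or a 50% increase in nuclear acetylated H3 signal normalised to total H3, in m18-RFP-expressing cells relative to untransfected neighbours at 24 hours. It needs no correction for transfection efficiency, because cells were scored individually. It is a reasonable basis for proceeding to ChIP, although individual loci may change by more or less than this average.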